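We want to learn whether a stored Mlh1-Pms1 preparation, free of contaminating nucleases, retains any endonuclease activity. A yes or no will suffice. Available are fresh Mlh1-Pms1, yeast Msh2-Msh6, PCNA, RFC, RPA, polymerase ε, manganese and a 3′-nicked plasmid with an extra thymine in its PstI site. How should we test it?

The customary repair assay recognizes products by size, which overcounts one species whenever another travels with it. Membrane nanodiscs with different belts can similarly elute together despite holding different numbers of proteins. Here, PstI can nick the unrepaired insertion-free strand opposite a nearby Mlh1-Pms1 nick, mimicking repair. Measuring repair itself would therefore require a no-polymerase control with the nicking machinery intact.

Such confusion matters only if the two species imply different answers. We are asking whether Mlh1-Pms1 cuts, and both the true repair it initiates and the imitation require its cut.

Run the usual reactions with stored, fresh and no Mlh1-Pms1, then linearize and digest with PstI. Provided that the fresh enzyme works, fragments clearly above the no-enzyme level show that the stored preparation is still active.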